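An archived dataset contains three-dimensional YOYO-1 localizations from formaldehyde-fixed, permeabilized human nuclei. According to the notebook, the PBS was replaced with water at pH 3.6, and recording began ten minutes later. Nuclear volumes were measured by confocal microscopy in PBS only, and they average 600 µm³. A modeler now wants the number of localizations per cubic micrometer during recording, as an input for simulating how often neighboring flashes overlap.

Density is a count divided by the volume in which the count arose, so follow the specimen through the procedure.

Let V be its volume in PBS. Sudden acidification then contracts the fixed nucleus, although low salt would suggest expansion, and roughly 40% of the volume is gone within ten minutes. The N localizations therefore come from about 0.6V, which gives

density during recording ≈ N/(0.6V) ≈ 1.7 × N/V.

Here the denominator should be about 360 µm³. Using 600 µm³ would make the simulation too sparse and understate overlap. Report which volume you used.

Uniform contraction would multiply lengths by the cube root of 0.6, about 0.84, but stretching the coordinates cannot be trusted to recover fine structure. The factor itself is provisional, resting on little data from one cell line. Test it by imaging the same nuclei before and after the exchange.

For new recordings, largely avoid the contraction by sealing cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase for three to five hours. The 0.6 factor does not apply to that slow acidification.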